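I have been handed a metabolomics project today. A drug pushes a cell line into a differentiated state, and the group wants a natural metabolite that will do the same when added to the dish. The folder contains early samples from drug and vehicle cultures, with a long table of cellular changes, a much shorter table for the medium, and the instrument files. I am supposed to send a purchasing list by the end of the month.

What stands out is that vehicle is the only control, so I cannot separate changes tied to differentiation from everything else the drug does. Fold change will not settle that. I need a small targeted run including a related drug that reaches its target without differentiating the cells. After ANOVA and Tukey's test, my top tier will be metabolites that move with our drug alone. Other differences between the drugs will follow, with shared changes at the bottom.

That short medium table also bothers me. A secreted compound could drop in the cells and be too dilute outside to get listed, so taking only increases or overlapping the tables would lose it. I will keep both directions and extract every candidate from the raw medium files by mass and retention time, with the cutoff removed. A rise outside moves it up, and a blank trace does not eliminate it. If no comparator exists, I will rank on this evidence and save places for both rises and falls.

Then I will test the exact compounds across doses, watching differentiation and viability. The export reasoning has slim support, so I would want precursor labeling and a leakage check before believing it.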